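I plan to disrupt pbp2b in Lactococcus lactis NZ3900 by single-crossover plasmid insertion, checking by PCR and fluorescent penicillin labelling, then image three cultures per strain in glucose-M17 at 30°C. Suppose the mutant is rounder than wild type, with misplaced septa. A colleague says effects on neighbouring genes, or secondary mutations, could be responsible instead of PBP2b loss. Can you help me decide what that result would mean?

PBP2b is the class B transpeptidase associated with peripheral wall growth in ovoid cocci. Without it, cells should elongate less and become rounder. Because elongation also establishes the geometry and equatorial sites used for division, misplaced septa follow plausibly from the same defect. PCR and loss of the labelled band would establish that the intended protein is gone.

An insertion can nevertheless reduce downstream transcription. This deserves consideration because, in streptococci and their relatives, pbp2b commonly lies upstream of recR and the wall precursor genes ddl and murF. To explain the result, their expression would have to fall enough to limit wall synthesis. That would more likely cause poor growth, swelling and lysis than a selective loss of elongation. Polarity could contribute, but it is a less economical explanation than the confirmed absence of an elongation enzyme.

A secondary mutation would have to arise in the chosen clone and happen to mimic the expected defect, which is unlikely. Suppressors may be selected, but they would generally soften the phenotype. Three cultures of one clone do not test this, whereas independent integrants do.

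The result would therefore most likely mean that PBP2b is needed for normal elongation and, directly or through cell shape, for correct septum placement. The colleague's alternatives are possible but less likely. Restoring shape and septation with pbp2b alone in trans, conveniently under nisin control in NZ3900, would settle both objections, with selection maintained to keep the insertion in place.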